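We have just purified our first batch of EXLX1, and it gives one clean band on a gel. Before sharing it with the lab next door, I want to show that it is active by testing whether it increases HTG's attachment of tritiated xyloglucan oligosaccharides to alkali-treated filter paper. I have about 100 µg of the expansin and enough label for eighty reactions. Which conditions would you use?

Most people would reach for HTG's optimum, pH 5.5, and add expansin. Unfortunately, stimulation is negligible there, so a healthy batch can seem dead. It is strongest at pH 4.5 and intermediate at 6 and 6.8. Nobody knows why, and the evidence is slim, so try all four values, expecting to keep 4.5.

For each, set up three tubes with 500 ng of expansin and three with buffer, plus inactive-HTG blanks. Use 20 mg of paper and 30 µl of liquid containing HTG, 1 kBq of label and 0.15 M succinate, verifying the final pH on a larger mock mixture. Always include bovine serum albumin at 0.33 mg/ml. Without it, mere protein might raise counts by keeping HTG from sticking to paper, whereas true stimulation tolerates a large excess.

Leave the sealed tubes for 24 hours at 22°C, add 30% formic acid, wash away unattached label and count. Pick the pH where the blank-corrected ratio of expansin to buffer is consistently greatest and counts are well clear of background. Then confirm dose dependence there.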